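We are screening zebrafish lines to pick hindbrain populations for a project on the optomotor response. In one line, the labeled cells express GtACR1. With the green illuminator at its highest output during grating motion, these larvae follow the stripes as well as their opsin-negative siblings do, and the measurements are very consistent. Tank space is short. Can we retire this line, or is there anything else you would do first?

Retiring it now could discard cells that help drive the response. Your result covers only the brightest light, and inhibition can alter behavior under weak illumination while showing nothing under strong illumination. The evidence for this is limited and comes from flies, so check it directly in your larvae.

Divide a clutch among 1, 5, 20 and 100 percent output, and include opsin-negative siblings in each condition. Those siblings matter because green light can itself change swimming or make the stripes harder to see. Light the fish only during grating motion, change nothing except intensity, and log irradiance at their position.

Within each condition, estimate the carriers' mean response minus the siblings' mean response and its confidence interval. Allow for multiple testing, and use the genotype-by-dose interaction to judge whether the effect varies. Confirm separately that the larvae can still swim normally.

Keep the line if an effect at any intensity repeats in a new clutch. If all differences are negligible and recordings confirm inhibition, you have good grounds to retire it. Give each remaining line its own series.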